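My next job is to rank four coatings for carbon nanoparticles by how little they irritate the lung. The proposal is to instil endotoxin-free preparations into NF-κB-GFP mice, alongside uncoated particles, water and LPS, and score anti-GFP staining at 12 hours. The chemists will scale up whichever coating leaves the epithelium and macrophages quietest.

What would a winning score look like? Presumably a blank section. But uncoated carbon can already give blank staining at 12 hours, at an exposure that recruits neutrophils and induces epithelial chemokines in wild-type mice. I could end up recommending a coating that does nothing, and a bright LPS slide wouldn't warn me.

I need a ranking that doesn't depend on GFP. I'll count lavage neutrophils in every group and keep a spare lobe for Cxcl1 and Cxcl5. To learn which cells each coating quiets, I'll budget mice for isolating type II cells by dispase digestion with leukocyte and fibroblast depletion, and lavage macrophages by adherence.

Each population gets qPCR for Cxcl1, Cxcl5, Tnf and Il1b. My ΔCt is the target Ct minus the mean of Actb and Hprt. Subtracting the same population's water ΔCt gives ΔΔCt, and induction is 2^(−ΔΔCt). Uncoated particles set the benchmark, while LPS shows that I can detect a macrophage response.

I'll recommend the coating that brings neutrophils and these transcripts closest to the water values.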